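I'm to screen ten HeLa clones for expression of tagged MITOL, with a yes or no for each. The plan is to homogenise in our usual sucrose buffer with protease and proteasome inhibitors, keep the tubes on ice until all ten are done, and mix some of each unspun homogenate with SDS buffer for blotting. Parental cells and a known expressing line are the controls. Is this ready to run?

I notice that broken cells will stand around with some enzymes still active. Whatever those enzymes can do, they may carry on doing, leaving less of the starting form and more of its successor. MITOL can come out of mitochondrial membranes after lysis, four transmembrane segments notwithstanding, probably pulled by p97. If I were comparing pellet with cytosol, I'd want NMS-873 in the lysis buffer and stepwise spins.

But that movement misleads only when the two locations are separated and compared. Nothing gets spun here. Embedded and released MITOL go into the same SDS sample and down the same lane, so even extensive release can't turn an expressing clone into a negative one.

I'll run it as written, without a p97 inhibitor, load equal protein, and score each clone against the two controls.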